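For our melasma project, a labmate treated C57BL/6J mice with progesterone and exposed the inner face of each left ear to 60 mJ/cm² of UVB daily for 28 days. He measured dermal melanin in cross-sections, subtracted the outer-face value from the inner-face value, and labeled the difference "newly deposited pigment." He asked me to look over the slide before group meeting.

That difference could be about twice the inner face's real gain. Under this regimen, the shaded dermis tends to lose melanin while the total stays near normal, and subtraction counts the loss as deposition. He should stain matched sham-irradiated ears alongside his, measure dermal melanin area per millimeter of length, and report treated-to-sham ratios with confidence intervals for the inner face, outer face and sum. This also checks the shaded-face decline, for which evidence remains limited. The right ears cannot substitute, because systemic treatment can darken them. Net deposition requires an increased sum.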